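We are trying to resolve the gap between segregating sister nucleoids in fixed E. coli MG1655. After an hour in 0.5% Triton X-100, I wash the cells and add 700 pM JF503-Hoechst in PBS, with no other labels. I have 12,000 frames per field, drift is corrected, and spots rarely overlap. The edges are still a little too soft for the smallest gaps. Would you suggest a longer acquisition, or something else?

Collecting more frames in PBS is the customary move, but it adds positions without making each more precise. Change the buffer instead. Prepare 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl on the day, titrate the finished solution to pH 8.0, and add your probe. Spots should brighten enough to trim localisation error by roughly a third. Do not leave out MEA for fear of extra blinking, as binding events last about as long as before. Confirm this by reimaging the same cells after three washes, comparing photon counts and event lengths before merging.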